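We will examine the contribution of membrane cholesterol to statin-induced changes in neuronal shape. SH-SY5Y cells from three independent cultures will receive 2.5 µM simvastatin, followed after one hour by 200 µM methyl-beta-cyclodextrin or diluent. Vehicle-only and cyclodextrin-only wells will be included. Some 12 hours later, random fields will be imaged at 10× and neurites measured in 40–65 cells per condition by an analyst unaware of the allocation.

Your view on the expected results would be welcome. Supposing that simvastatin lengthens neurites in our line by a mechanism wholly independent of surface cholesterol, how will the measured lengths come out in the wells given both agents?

Neurites in the wells given both agents should be about as long as those given simvastatin alone, and longer than in the vehicle wells. Cyclodextrin alone should leave lengths close to vehicle values.

If simvastatin acts independently of surface cholesterol, for example by reducing the prenylation of Rho-family GTPases, drawing cholesterol out of the membrane will not interrupt the signal for outgrowth.

Cell injury could shorten neurites whatever the mechanism, but it is unlikely under these conditions. Methyl-beta-cyclodextrin is typically used at roughly 5–10 mM for harsh, acute depletion, and your 200 µM is some 25 to 50 times lower. Twelve hours at that concentration is a mild treatment, and 2.5 µM simvastatin over a similar period should also be tolerated, so there is little reason to expect the pair to kill an appreciable share of cells. Your cyclodextrin-only wells will also show any shortening it causes by itself.

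Across the three cultures, expect the statin-induced gain in length to be similar with and without cyclodextrin.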